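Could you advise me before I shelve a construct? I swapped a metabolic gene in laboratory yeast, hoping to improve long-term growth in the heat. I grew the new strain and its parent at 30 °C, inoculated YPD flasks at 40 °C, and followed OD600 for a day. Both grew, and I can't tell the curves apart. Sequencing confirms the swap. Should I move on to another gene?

Overlapping curves like yours can arise either because the swap does nothing or because the cells have only just left 30 °C. For a day or two, a better strain can look ordinary. It may be that both are living on proteins and membranes made earlier, although this explanation remains untested.

Give the construct another week. Raise five single-colony starters per strain, then set each to OD600 0.1 in 20 mL of YPD at 40 °C and 200 rpm. After each 24 hours, note the density and begin a fresh flask at 0.1, using an inoculum of 0.1 × final volume / current OD600. A reading of 2.0, for instance, calls for 1 mL of culture and 19 mL of medium.

Do seven rounds, or more if the daily values are still moving. Decide beforehand to take one mean per lineage from the last three rounds, and apply a two-sided Welch's t-test. Keep the construct if it leads consistently once growth has steadied. A matching series at 30 °C will tell you whether the gain is specific to heat.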